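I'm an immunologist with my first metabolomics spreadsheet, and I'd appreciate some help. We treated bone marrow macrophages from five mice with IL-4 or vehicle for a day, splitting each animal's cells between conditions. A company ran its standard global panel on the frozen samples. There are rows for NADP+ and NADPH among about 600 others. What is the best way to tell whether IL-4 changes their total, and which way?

Ask the company whether its extraction and assay were validated for both cofactors in samples like yours. If so, you needn't remeasure. Otherwise, those two rows could mislead you even about direction, although stable metabolites remain usable. IL-4 may alter cofactor survival or ionization in the extract, and pairing by mouse won't remove that. There is too little evidence to predict the bias.

Start by seeing whether precursors, pentose phosphate intermediates and NADP-dependent products tell a compatible story. This can expose trouble but cannot clear the result.

The deciding experiment needs about five fresh macrophage preparations. Replace the medium directly with cold 0.1 M formic acid in 40:40:20 acetonitrile:methanol:water. Give it three minutes on ice, then protect NADPH by adding 9 µL of 15% ammonium bicarbonate per 100 µL. Spin cold, and have a local facility quantify each form by targeted LC-MS that day against newly made standards.

Include wells from each condition extracted with a known spike of either form. The fraction recovered should differ between conditions by much less than your IL-4 effect. Finally, add the moles of both forms, divide by protein from parallel wells, and report the paired fold change with a confidence interval.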